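A blank patch on a functional MRI map is easily mistaken for inactive brain. When EEG is recorded simultaneously, the equipment, probably its cables, can darken part of the image. Software that keeps only bright voxels then removes living cortex, which is never tested at all.

A normal PCR band can mislead in a similar way. After a transposon is excised from a fly gene, a line may look intact yet make no detectable protein, possibly because a small regulatory change lies elsewhere. In both cases, a screen designed for the commonplace rejects something real.

Consider a worked case.

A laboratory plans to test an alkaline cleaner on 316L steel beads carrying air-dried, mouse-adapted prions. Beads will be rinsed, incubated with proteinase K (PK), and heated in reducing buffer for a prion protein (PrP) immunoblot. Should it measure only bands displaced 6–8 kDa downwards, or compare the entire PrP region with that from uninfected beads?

Displacement is the entry requirement here, as brightness and an altered PCR product were above. Steel-bound PrP can fail it, emerging from digestion fainter but at its original 25–35 kDa. Shielding by the surface is a possible, unproven explanation. The first method could therefore pass a cleaner that leaves infectious material behind.

The laboratory should use the second. It should process both bead types identically, with and without 25 µg/mL PK for 30 minutes at 37°C, alongside free homogenates as digestion controls. Uninfected beads must start with strong signal and lose it, showing that adsorption alone does not protect normal PrP. Bands surviving on cleaned infected beads then count as residual contamination, including those that have not moved.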